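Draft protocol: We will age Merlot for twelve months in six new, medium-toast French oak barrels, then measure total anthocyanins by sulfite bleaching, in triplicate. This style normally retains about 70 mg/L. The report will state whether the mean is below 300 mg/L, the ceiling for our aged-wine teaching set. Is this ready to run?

Comments: The result comes from subtracting one reading from another. When little is left over, modest shifts in either reading become large percentage swings. That is probably why this assay can show a between-barrel coefficient of variation of 30–50% after a year, and need dozens of barrels for a mean within ±15%.

Your question, however, is only which side of 300 mg/L the mean falls on. Even at 50%, six barrels give a 95% interval of about ±53%, or roughly 33–107 mg/L around a mean of 70. The scatter may well appear, but it leaves you far below the ceiling. Run the plan as drafted.

1. Fill the six barrels and age them for twelve months.
2. Assay each in triplicate and average its readings.
3. Calculate the interval from the six barrel means, and compare it with the ceiling.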